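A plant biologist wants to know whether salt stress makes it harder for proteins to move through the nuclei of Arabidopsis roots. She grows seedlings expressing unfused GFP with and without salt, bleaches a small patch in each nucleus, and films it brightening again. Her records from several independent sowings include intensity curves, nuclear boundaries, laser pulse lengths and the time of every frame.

Begin with one molecule. Its chance of surviving the pulse is exp(−∫k dt), where k is the bleaching rate along its path. Fast molecules pass through the beam, whereas slow ones accumulate exposure. A slow few percent would therefore supply an outsized share of the darkness, dragging down a single fitted D even if salt left fast diffusion untouched.

For many molecules, movement and bleaching combine to give

∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ.

Before the pulse, the fast and slow pools are uniform at 1 − f and f. Neither crosses the nuclear boundary, and the detector sees their sum.

Because molecules also move before imaging starts, solve through the real pulse and delay, tuning k to the first post-bleach profile. Normalise the patch signal like the data and fit each condition, tail included, with f = 0.

Evidence for slow free GFP is conflicting, so let the roots' averaged early residuals decide. Keep a fit with f and both coefficients free only if it removes a repeatable mismatch. Then compare fast D and f separately, resampling sowings for confidence intervals.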